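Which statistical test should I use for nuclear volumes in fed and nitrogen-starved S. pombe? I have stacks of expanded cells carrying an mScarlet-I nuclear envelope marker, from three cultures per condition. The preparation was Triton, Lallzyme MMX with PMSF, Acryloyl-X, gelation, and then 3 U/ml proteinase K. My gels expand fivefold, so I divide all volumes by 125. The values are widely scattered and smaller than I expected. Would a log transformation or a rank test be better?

Check the 125 before choosing either. Compare your cell widths with unexpanded cells from the same condition. If a cell expanded only half as much as the gel in each direction, you are underestimating its volumes eightfold, and no test repairs that.

I suspect the PMSF. Your proteinase K dose is borderline, and proteolytic contamination in Lallzyme probably makes up the shortfall when it is left active. Support for this is qualitative and comes from one laboratory, so verify it by running inhibited and uninhibited portions side by side.

Distorted cells cannot be rescued with a single scale factor, so I would remake the samples:

1. Run the Lallzyme step with no PMSF.
2. Keep the marker bright by dropping the initial Triton and casting gels with 0.05% fresh glutathione. You should still expect to lose about half the signal.
3. Use 3 U/ml proteinase K, as determined by a casein assay, for 30 minutes at 37°C.
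4. Confirm approximately fivefold enlargement of cells and nuclei in each condition, since starvation can alter the wall.

Then divide by the verified factor cubed and compare mean log volumes, treating cultures as your replicates.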